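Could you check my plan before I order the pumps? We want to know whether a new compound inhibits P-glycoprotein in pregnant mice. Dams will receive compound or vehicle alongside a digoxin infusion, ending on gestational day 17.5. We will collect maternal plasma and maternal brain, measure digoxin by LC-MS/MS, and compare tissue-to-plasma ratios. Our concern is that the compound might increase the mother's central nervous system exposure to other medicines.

Go ahead with digoxin. It becomes a poor probe when the readout is transfer to the mouse fetus, because it appears to slip past P-glycoprotein through gap junctions joining the placenta's two syncytial layers. That question would call for a bulky, lipophilic substrate such as paclitaxel. You are sampling the mother's brain, whose barrier has no such route, and where complete loss of the transporter raises digoxin ratios by tens of times. Confirm that concentrations have levelled off, then compare brain-to-plasma ratios as planned. A rise with your compound supports inhibition.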